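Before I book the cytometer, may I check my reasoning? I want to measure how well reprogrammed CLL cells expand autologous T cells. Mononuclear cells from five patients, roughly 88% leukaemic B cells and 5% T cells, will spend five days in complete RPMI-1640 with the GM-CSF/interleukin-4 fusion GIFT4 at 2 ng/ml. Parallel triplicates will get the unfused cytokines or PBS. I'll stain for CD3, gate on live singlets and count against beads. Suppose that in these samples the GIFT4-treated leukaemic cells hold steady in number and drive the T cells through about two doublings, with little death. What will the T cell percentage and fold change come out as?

Per 100 starting cells, there are 88 leukaemic cells, 5 T cells and 7 others. Two doublings with little death turn the 5 T cells into 20. If the remaining populations hold steady, the total becomes 115.

One way to reach a wrong conclusion despite clean controls would be for GIFT4 to drive the T cells directly, since a fusion can signal differently from its separate components. To matter, this would have to supply a substantial share of the two doublings. However, GIFT4's distinctive activity depends on bringing GM-CSF and interleukin-4 receptors together, and resting T cells essentially lack the GM-CSF receptor. They should experience it mainly as interleukin-4, which supports survival but is a poor mitogen without antigen receptor stimulation, and the unfused arm already covers that effect. Direct stimulation is therefore an unlikely explanation, and the supposition already makes the leukaemic cells the driver.

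A second route would be a shrinking denominator. CLL cells often die in culture, which can raise the T cell percentage without any division, particularly in the PBS wells. Here the GIFT4-treated leukaemic cells hold steady, and bead counts measure T cell numbers independently of them. Even losing all 7 of the other cells would only move the result from 17.4% to 18.5%.

The T cells should therefore come out at about 17% of live cells, or 20 out of 115, with a roughly fourfold increase in absolute number over day 0. Their percentage rises only about 3.5-fold because the total also grows, so the bead-based figure is the one to report as expansion, using a day 0 count as the baseline. The fold change against PBS or unfused cytokines will also be about four if T cell numbers in those wells stay near input. The plan is sound, and the cytometer can be booked.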